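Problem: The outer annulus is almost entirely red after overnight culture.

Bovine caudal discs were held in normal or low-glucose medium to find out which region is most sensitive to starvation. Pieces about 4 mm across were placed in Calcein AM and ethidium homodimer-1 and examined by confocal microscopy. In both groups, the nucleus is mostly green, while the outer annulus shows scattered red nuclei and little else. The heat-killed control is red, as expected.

This pattern can arise when dead cells take up ethidium but their living neighbours stay invisible, probably because Calcein AM travels poorly through dense matrix. Small pieces are still affected. Healthy outer annulus may read under 5% instead of around 90%, while the looser nucleus stains fairly well. Your killed control would look identical either way.

Repeat the experiment, adding a disc dissected that day as a live control for all three regions.

1. Digest the pieces with Collagenase P, 1 mg/mL in serum-free, high-glucose DMEM, for 1 hour at 37°C. Do not count on longer staining as a substitute.
2. Move them into 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for 1 hour at 37°C, protected from light.
3. Wash twice and image at once, choosing settings from both controls.
4. Score 100 × green/(green + red) in three or more fields away from cut edges.

Attribute death to starvation only when fresh tissue from that region exceeds roughly 85% and killed tissue is close to zero.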